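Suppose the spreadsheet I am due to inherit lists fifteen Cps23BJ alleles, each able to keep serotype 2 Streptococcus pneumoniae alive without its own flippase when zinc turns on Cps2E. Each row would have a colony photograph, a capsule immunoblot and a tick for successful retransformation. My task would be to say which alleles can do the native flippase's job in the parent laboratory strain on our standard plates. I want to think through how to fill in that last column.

Rows like these arise because losing the flippase is lethal only when precursor enters the pathway. Zinc starts entry, and any variant that copes under those conditions yields a colony. Retransformation repeats the same conditions, so a tick tells me that the allele causes the rescue without telling me that it will work in the parent. About two in three such Cps23BJ variants fail with natively controlled Cps2E. I should plan on keeping around five.

The blots can't choose those five for me. These variants give less than half the normal capsule, but so does Cps29J, which supports growth, albeit impaired, with native entry.

The column therefore needs bench work. Starting from the parent, I'll add an inducible native flippase and hold it on while exchanging the gene at the native locus for each allele. Native flippase and unmutated Cps23BJ will be my controls. Every strain gets a dilution series on our standard plates, with and without inducer. Any that grows uninduced then has its inducible copy deleted, in case leakage is sustaining it.

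I'll enter "functional replacement" where growth and capsule persist after deletion, and "rescues only under selection" everywhere else.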